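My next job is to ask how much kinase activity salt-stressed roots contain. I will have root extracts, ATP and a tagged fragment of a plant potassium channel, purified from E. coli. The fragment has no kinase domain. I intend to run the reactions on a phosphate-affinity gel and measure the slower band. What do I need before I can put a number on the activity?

A substrate can leave E. coli already phosphorylated, even without a kinase domain, so a slow band is not automatically my extract's work. I could suspect the bacterium's kinases, but that's just a hunch.

I'll run the purified fragment with and without alkaline phosphatase. If a slow band turns fast, I'll treat the batch to get more unphosphorylated protein, then remove the phosphatase before adding extract. I wouldn't bet on stripping every molecule. I'll therefore stop one reaction at time zero and credit the roots only with the rise above that lane.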